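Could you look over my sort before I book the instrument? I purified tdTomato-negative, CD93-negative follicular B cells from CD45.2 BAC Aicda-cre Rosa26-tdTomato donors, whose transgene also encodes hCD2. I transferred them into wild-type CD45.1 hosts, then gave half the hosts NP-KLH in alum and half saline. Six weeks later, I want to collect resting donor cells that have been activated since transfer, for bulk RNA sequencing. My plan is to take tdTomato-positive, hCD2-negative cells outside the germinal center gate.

Your gate suits this experiment. The label becomes misleading when B cells develop in an intact Aicda-cre mouse with a sensitive reporter. Weak Aicda expression during development can mark cells that then mature as naive cells, and these can outnumber memory cells. In that setting, you would measure labeling in transitional cells and demand separate evidence of memory.

You, however, transferred mature cells that were tdTomato-negative. Cells marked during development were discarded, and the host marrow carries neither Cre nor reporter, so it cannot supply more. Red donor cells can be read as having expressed Aicda after transfer. Go ahead as follows.

1. Look at the saved purity check to confirm that the input was unlabeled and mature. Reports of background labeling vary between laboratories, so your own files are the best guide.
2. Gate live singlets, exclude CD3⁺ cells, and take CD19⁺B220⁺CD138⁻ cells.
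3. Select CD45.2⁺CD45.1⁻ donor cells.
4. Take CD38⁺GL7⁻ cells to leave out germinal centers.
5. Sort tdTomato⁺hCD2⁻ cells of all isotypes. Collect unlabeled donor cells for comparison, remembering that some activated cells escape recombination.
6. Run the saline hosts through the same gates to see how much labeling arises without immunization.
7. Pool hosts within each biological replicate if the yield is low.

You do not need to restrict the sort to switched cells or to require CD73, CD80 or PD-L2. Doing so would discard previously activated IgM⁺ cells to guard against a contaminant that your design has already removed. Add an NP probe only if you also want to claim that the cells are specific for the hapten.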